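Why should an enzyme work better later in a purification? Lysozyme digests bacterial walls, but giving it only to intact cells can leave a desired complex buried among wall-binding proteins. Some wall probably escapes digestion and tethers them. Applied after detergent has opened the cells, it gives a cleaner preparation. More generally, a failure to react may reflect a target's surroundings.

**Worked case: choosing a tissue marker**

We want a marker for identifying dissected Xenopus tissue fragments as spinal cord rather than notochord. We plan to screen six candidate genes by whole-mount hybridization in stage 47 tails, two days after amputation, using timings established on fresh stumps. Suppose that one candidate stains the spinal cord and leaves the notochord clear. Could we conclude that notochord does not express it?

The probe, like the enzyme, is applied from outside. Its target lies within the notochord, which admits reagents poorly and whose cut end is covered by epithelium within a day. A gene expressed in both tissues could therefore pass as specific, and notochord fragments could later be misidentified as spinal cord. Staining in a neighbouring tissue does not demonstrate entry into this one.

Unlike the bacteria, the tails must remain in one piece. Calibrate a controlled digestion on two-day tails, using a probe for a known, weak notochord transcript. Extend proteinase K to 15 minutes, starting at 10 µg/mL at room temperature. Use 10-minute washes in PBS with 0.2% Tween, and develop in BM Purple with levamisole for about 24 hours, provided that sense controls stay pale. Rescreen under those conditions, and confirm the chosen candidate on sections cut before hybridization.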